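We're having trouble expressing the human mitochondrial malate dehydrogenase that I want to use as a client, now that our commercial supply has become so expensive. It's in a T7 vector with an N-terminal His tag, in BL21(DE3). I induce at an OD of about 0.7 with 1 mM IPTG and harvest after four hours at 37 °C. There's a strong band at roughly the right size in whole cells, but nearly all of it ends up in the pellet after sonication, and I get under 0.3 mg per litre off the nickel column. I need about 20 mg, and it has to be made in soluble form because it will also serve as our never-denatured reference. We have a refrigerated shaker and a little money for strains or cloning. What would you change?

I would first lower the expression temperature, because fast synthesis at 37 °C is probably outrunning folding. Grow to an OD of 0.6, cool to 16 to 18 °C, then induce with 0.1 mM IPTG for 16 to 20 hours.

Before that, check whether your construct includes the mitochondrial targeting sequence, roughly the first 24 residues. It is absent from the mature enzyme and can hurt solubility, so reclone without it if necessary. A TEV-cleavable tag would give you a more authentic reference.

Compare 50 mL cultures at 18 and 25 °C, running equivalent amounts of supernatant and pellet on a gel. Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol, 10 mM imidazole and 0.5 mM TCEP, sonicating in short bursts on ice. Even 4 mg per litre meets your needs with five litres, and Terrific Broth should reduce that volume.

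If it stays insoluble, coexpress GroEL and GroES from pGro7, adding about 0.5 mg/mL arabinose at inoculation. Wash the nickel column with 5 mM MgATP and some KCl, since GroEL carryover would confound your chaperone experiments. A cleavable SUMO or MBP fusion is my next fallback.

Finish with gel filtration to isolate the dimer, compare its specific activity with your remaining commercial enzyme using fresh oxaloacetate and NADH, and flash freeze single-use aliquots.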